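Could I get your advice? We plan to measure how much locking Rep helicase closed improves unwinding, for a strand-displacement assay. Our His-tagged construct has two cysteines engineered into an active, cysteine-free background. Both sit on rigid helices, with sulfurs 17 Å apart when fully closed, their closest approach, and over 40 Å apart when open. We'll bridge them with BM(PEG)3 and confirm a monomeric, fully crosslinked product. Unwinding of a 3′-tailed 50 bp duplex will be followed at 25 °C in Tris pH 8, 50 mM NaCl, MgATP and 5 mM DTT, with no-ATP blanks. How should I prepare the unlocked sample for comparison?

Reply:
The right comparison depends first on whether your crosslink really separates a closed enzyme from a freely moving one. A flexible PEG bridge only sets a maximum distance, so complete crosslinking need not mean locking. Here, though, BM(PEG)3 spans about 18 Å when extended, and your sulfurs never come closer than 17 Å. With both on rigid helices, there is very little slack, and the open state at over 40 Å is out of reach. The tight fit could slow bridging, but your product check covers that.

Next is whether the untreated cysteines could lock the control by accident. A disulfide needs sulfurs about 2 Å apart, which yours cannot manage within one molecule, and 5 mM DTT will discourage links between molecules. There is consequently no need to cap them. DTT will not cleave the maleimide thioethers either, so it neither threatens the locked sample nor offers a way to unlock it. With no native cysteines to modify, an effect of the reagent elsewhere on the protein is also unlikely under ordinary coupling conditions near neutral pH.

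Rep's own behavior matters more for reading the result. Unlocked monomers translocate well but unwind poorly, whereas several molecules loaded on one tail can cooperate. A weak control signal on 50 bp would therefore be unsurprising, and the improvement you measure will belong to the enzyme concentration and tail length you use. That is still the relevant number for your strand-displacement assay. The His tag is present on both sides of the comparison.

I would use a simple mock treatment, and I am quite confident it is sufficient. Split one reduced preparation of the double-cysteine protein, give one half crosslinker and the other the same volume of solvent, and carry both through identical incubation, quenching and cleanup. Match their concentrations after cleanup, since unequal recovery could distort the ratio, then run them side by side with your planned no-ATP blanks.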